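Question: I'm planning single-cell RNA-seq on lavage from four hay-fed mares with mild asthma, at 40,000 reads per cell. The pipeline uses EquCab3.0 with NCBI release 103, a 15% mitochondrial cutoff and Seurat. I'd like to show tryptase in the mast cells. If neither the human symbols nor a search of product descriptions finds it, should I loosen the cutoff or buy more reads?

Best answer: Symbols and descriptions both come from the annotation, so they can be wrong together. Once a gene has been mistaken for another, its transcripts are tallied under that other identity. From the outside this resembles dropout, but extra cells or reads cannot cure it.

With your reference, the evidence is indirect but strong that tryptase goes by RET. You could pay for another run and still decide that your mares' mast cells lack a transcript you had been detecting all along.

Leave the settings alone for now, and pick out the cluster positive for MS4A2, FCER1A and HPGDS. Sort its markers by fold change and see whether RET, or some other unlikely name, is near the top. Get that entry's protein from your reference files and align it with human tryptases. You want high similarity, with the catalytic histidine, aspartate and serine conserved. Length is a quick clue, as tryptase has about 275 residues and real RET four times as many. Then run `FeaturePlot(obj, features = "RET")`, which should light up the same cells as MS4A2. If everything agrees, title the panel "tryptase (annotated as RET)".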